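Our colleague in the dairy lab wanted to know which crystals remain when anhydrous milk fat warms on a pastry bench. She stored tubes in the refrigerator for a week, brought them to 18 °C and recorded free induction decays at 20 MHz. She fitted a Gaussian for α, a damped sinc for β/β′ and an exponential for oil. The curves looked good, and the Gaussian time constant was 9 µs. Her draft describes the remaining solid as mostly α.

That conclusion is not yet supported. A 9 µs Gaussian decays too quickly for typical α and is probably collecting β/β′ signal that a single sinc misses. In partly melted fat, this can reverse which form appears dominant.

She should remeasure with about 100 µs of free induction decay followed by a CPMG train spanning the oil's relaxation, then solve for amplitudes alone by non-negative least squares.

Her α basis should be exp[−½(t/T)²], restricted to 20 evenly spaced times from 11 to 13 µs. For β/β′, she needs exp[−½(Bt)²]·sin(At)/(At) at 40 evenly spaced A values from 0.145 to 0.190 rad/µs. B is tuned on a well-tempered reference and held, usually at 0.060–0.067 µs⁻¹. Three sets of 100 log-spaced exponentials complete the model: 17–45 µs for additional β/β′, 50 µs–2 ms for semisolid, and 2 ms–1.2 s for liquid. Each class's share of the summed amplitude is its fraction, with both β/β′ sets combined.

These windows come from cocoa butter and give only semi-quantitative answers, so milk fat needs replicate tubes and confirmation by diffraction.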